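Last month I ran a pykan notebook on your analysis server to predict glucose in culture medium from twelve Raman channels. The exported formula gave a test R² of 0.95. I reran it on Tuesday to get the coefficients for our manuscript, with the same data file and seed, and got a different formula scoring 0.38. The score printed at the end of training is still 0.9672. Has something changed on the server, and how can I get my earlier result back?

Your network is very likely fine, since it still scores 0.9672, and the fault lies in the later conversion to a formula. I can't check the server from here, but nothing need have changed: pykan's conversion can give a good formula on one run and a useless one on the next, even with the same seed. Before rerunning anything, copy the notebook and its model folder, because pykan can overwrite its checkpoints.

The only sure route to the exact earlier result is a saved copy. Look in .ipynb_checkpoints and any downloaded notebooks, and ask now for a backup from before Tuesday, as backups expire. An old output cell may hold the whole formula, which you can check against the 0.95.

To locate the problem, calculate R² before auto_symbolic, after it, after any refit, and from the exported expression. These are the likely causes, in order:

1. The conversion is unstable, probably because tiny numerical differences alter the function and constants chosen for each edge. Repeat the identical run about six times, including in fresh kernels, saving every formula. A steady network score with varying formulas confirms it.
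2. The cells ran differently, with an extra pruning step or a skipped refit. Restart the kernel and run everything once in order.
3. An update changed how functions are chosen. If every repeat gives 0.38, ask the server administrator for last month's pykan, PyTorch, NumPy and SymPy versions, and install them in your own environment. Also try weight_simple=0, since favouring simplicity can replace good curves with poor straight lines.
4. The export lost precision or scaling. If only the exported expression scores badly, use unrounded coefficients and check the channel order and normalisation.

If nothing survives, convert again, automatically or edge by edge with suggest_symbolic and fix_symbolic. Pass the whole training set through first, since pykan uses its latest cached activations, and refit afterwards for about 200 steps with lamb=0. This can still fail, so repeat within and across seeds. Choose on validation data, checking R² against both measured glucose and the network's predictions, and leave the test set for the final score. You may well get close to 0.95, though with a different formula. Alternatively, retrain with Chebyshev edge functions, so the network is already a formula.

In the manuscript, report the test R² of the equation exactly as printed, since 0.9672 describes the network. Give the median, range and failure count of the repeats too. Archive that equation with its checkpoint, data split and pip freeze output.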